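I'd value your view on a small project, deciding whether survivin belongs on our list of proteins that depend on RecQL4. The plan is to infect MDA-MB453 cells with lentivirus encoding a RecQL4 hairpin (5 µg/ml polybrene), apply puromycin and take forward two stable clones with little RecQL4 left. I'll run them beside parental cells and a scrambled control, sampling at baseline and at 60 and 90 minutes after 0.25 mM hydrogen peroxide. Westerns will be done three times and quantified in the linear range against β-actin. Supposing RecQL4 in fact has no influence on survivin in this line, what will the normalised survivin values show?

The main way you could see a difference without RecQL4 being responsible is through the hairpin or the cloning. Both clones carry the same hairpin, so they would share any off-target effect, and the scrambled control wouldn't reveal it. To mislead you, though, that sequence would have to lower survivin or one of its regulators substantially. Most seed-mediated effects are modest, and nothing here points to survivin as a target. Clonal variation could also shift it, particularly because survivin peaks in G2/M, but two independent clones are unlikely to show the same large shift by chance.

Peroxide might change survivin by itself, but all four cultures receive it, so that change should be shared. Ninety minutes at this dose is also unlikely to disturb total β-actin enough to distort the ratios.

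If RecQL4 has no influence, expect survivin/β-actin in both clones to be about the same as in parental and scrambled cells at baseline, 60 and 90 minutes, with ordinary blot scatter and perhaps small clone-specific offsets. The time courses needn't be flat, but they should track together, and you would leave survivin off the list. A second hairpin or a rescue becomes worthwhile if both clones show a consistent difference.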